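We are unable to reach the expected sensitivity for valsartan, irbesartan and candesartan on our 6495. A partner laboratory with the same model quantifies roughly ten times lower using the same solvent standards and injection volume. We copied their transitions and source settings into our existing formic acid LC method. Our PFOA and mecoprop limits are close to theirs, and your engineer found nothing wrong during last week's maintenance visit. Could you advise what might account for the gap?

The likeliest cause is the mobile phase additive, since the LC method is the part you have not copied. Your PFOA and mecoprop results suggest a healthy instrument, although they only test negative mode.

Please first ask whether your partner uses ammonium fluoride. On a Jet Stream source, it can give most sartans roughly ten times the positive mode signal they have with formic acid, while acids such as PFOA and mecoprop change little. The gain varies with compound and setup, so inject a 5 ng/mL standard with your current method, flush thoroughly, and repeat with 1 mM ammonium fluoride replacing the acid. Widen the acquisition windows, as retention will shift, and compare areas and qualifier signal to noise.

Check the polarity of the copied transitions too, as sartans ionise in both modes but usually best in positive. The organic solvent, additive concentration and peak width also matter, so if a gap remains, run their exact mobile phases and gradient, freshly prepared, ideally on their column type.

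The next suspect is background or adduct formation from your solvents. Scan a standard for sodium adducts, 22 above the protonated ion, and try fresh solvents, additive and clean bottles.

Third, compare the complete acquisition reports. The iFunnel RF voltages, detector gain, resolution and dwell times are easily missed when copying a method, and some are set separately for each polarity.

Exchanging raw files for one standard and a blank will help distinguish these. Smaller areas indicate ionisation or transmission, while similar areas with more noise or blank peaks indicate contamination or carryover. If the files look alike, compare how you define the quantification limit. Should the gap persist, please send us both files and methods for an applications review.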